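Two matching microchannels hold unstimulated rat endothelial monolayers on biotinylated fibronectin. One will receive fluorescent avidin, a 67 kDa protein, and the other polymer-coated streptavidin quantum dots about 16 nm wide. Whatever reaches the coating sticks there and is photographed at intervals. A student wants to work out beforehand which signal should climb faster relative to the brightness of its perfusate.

Captured tracer accumulates at a rate PAC, for permeability P, wall area A and concentration C. The lumen holds VC, giving intensity I₀, so captured intensity I yields P = (dI/dt)(V/A)/I₀.

Now write P as the usable fraction of surface times that route's local permeability. The fraction cancels between tracers only if they share a route, and only then can size rank them. Avidin uses narrow junctions, while dots apparently traverse broad cell bodies. Expect the dots to climb roughly fourfold faster. This estimate is tentative, and their P remains apparent until cell removal confirms substrate capture.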